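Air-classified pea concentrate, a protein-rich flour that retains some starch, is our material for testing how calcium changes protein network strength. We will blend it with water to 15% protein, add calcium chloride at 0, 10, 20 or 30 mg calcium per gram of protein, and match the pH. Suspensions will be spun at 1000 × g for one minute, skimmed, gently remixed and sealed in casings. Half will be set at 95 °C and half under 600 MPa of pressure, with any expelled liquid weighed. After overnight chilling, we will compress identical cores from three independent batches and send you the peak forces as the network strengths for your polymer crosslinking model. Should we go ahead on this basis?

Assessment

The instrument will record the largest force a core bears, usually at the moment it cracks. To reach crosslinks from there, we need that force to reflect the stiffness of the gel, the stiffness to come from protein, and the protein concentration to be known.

The first link fails if the cores contain holes, since cracks start at flaws. Blending introduces air, and we add calcium before trying to spin it out. Could the thickened paste hold its bubbles? If it did, heating would expand and merge them while 600 MPa would shrink them, making calcium appear to weaken only the heated network.

How well the spin works cannot be predicted from these details. On the limited experimental evidence available, air persists in such weakly gelled suspensions, and heated gels can lose hardness with little change in stiffness. Porosity is a probable explanation, and cutting a few cores open would show whether it follows the dose.

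As for the other links, weighing expelled liquid tracks concentration, while starch is constant across doses but may swell differently between processes.

I am fairly sure that peak forces alone will not serve. We should model small-strain shear modulus, which is less sensitive to voids, checking cut sections of every treatment and fitting the heat and pressure series separately.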